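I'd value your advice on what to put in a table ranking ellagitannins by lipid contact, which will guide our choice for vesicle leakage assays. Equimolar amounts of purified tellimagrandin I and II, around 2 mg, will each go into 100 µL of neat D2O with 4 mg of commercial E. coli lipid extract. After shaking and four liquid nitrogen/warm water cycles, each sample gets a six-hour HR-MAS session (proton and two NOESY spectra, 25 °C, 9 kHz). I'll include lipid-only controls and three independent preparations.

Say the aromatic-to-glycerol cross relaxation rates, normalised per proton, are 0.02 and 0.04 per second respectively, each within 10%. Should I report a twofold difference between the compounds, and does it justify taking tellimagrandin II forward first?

Breakdown during the session is worth considering, since released galloyl fragments could give their own cross peaks. However, these esters generally change over days or longer at 25 °C unless the solution is alkaline. A twofold artefact would need substantial conversion within six hours, which is unlikely and would show as new aromatic signals on your NOESY diagonals.

Loading is high, with roughly 2 to 2.5 µmol of tannin against 5 to 6 µmol of lipid, so the interface may approach saturation. The rates reflect bound fraction, proximity and mobility together. At equal loading, saturation would tend to narrow a difference in binding rather than create one, although it prevents reading the ratio as relative affinity.

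Your uncertainties give a ratio of about 2.0 ± 0.3, and even opposing extremes leave it above 1.6. The direction also makes sense, because tellimagrandin II's extra galloyl group makes it more hydrophobic.

So yes, report an approximately twofold higher aromatic-to-glycerol cross relaxation rate for tellimagrandin II, listing both rates, their uncertainties, the mixing times and the tannin-to-lipid ratio. That justifies taking it first into the leakage assays, with tellimagrandin I as the comparator.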